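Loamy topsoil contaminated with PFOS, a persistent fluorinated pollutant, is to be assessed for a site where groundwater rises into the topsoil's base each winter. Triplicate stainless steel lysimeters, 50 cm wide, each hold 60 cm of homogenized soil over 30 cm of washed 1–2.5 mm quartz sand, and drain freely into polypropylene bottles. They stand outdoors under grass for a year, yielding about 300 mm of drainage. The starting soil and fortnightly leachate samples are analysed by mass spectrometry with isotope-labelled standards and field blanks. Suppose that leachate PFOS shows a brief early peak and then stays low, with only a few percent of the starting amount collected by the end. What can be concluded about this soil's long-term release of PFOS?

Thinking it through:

A few percent recovered sounds like immobilization, but 300 mm is little water for this much soil. At an assumed density of 1.4 kg per litre, each square metre holds 840 kg. With a plausible partition coefficient of 10 litres per kilogram, flushing it takes around 8,400 litres, so 300 litres removes about four percent. Fully reversible sorption could therefore give this recovery while feeding groundwater for decades. The early peak could simply be colloids and organic matter released by homogenization.

Losses to the equipment worry me much less. Steel and polypropylene offer little surface compared with the soil, and labelled standards correct for extraction losses and signal suppression.

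The sand is harder to dismiss. Clean quartz binds PFOS weakly, but coarse, freely draining sand holds mostly air and thin water films, and PFOS is a surfactant that collects at air-water interfaces. Taking roughly 20 to 100 square centimetres of interface per cubic centimetre and an interfacial coefficient near 0.03 cm, the 30 cm layer could hold as much PFOS as 180 to 900 mm of drainage carries. That is comparable to the whole year's flow. PFOS could thus leave the soil without reaching the bottles, and an early peak could fade as initially wet sand drains and gains interface.

At the site, rising groundwater touches the topsoil directly, collapses interfaces and can carry the released PFOS away. Water perching above the coarse sand may reproduce some of that wetness, but its discharge still crosses the unsaturated layer, and there is no lateral flushing.

I am confident that the result would show only low first-year export from this soil and sand together, with a substantial risk of understating field release. It would not establish that the remainder stays put. Before extrapolating, I would extract the sand and soil by depth to locate the PFOS, and measure release from the soil under winter-like saturation with no sand beneath it.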